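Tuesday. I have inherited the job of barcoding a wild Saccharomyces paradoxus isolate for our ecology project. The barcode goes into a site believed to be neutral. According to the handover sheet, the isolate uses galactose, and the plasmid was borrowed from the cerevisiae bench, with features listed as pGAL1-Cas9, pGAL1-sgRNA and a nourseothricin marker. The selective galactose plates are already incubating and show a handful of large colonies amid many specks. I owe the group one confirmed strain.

My instinct is to take the large ones, since a neutral barcode shouldn't slow anything. But pGAL1 appears twice in that list. If the copies recombine, a cell could stay resistant, stop cutting, and outgrow everything that is still paying for Cas9 and repair. The barcode's neutrality doesn't remove that cost. The specks are my better bet.

I'll let them reach pickable size, probably by day four or five, and choose twelve from uncrowded areas. I must note sizes now, as I won't be able to tell after restreaking. Then I'll amplify from outside the donor arms and sequence whatever gives a clean insertion band.

How far can I trust this? It comes from a few similar vectors, and I don't know that it transfers to this isolate. I'll put six large colonies through the same PCR to find out. With just one pGAL1, I wouldn't be sorting by size at all.

Before handing anything over, I'll cure the plasmid and check growth against the original isolate. Any remaining lag needs another explanation.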